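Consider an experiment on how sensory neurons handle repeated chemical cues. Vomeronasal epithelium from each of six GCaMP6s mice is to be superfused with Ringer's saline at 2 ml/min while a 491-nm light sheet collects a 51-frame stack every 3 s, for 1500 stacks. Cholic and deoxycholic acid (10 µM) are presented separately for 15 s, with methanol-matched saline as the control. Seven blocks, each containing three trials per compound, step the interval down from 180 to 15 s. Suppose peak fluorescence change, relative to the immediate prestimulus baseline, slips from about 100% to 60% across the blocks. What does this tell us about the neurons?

My first thought is that the recording lasts 75 minutes and the shortest intervals come last, so rundown could resemble adaptation. But each plane is lit for at most about 60 ms per stack, or roughly 90 seconds in total. That is a modest exposure, and dividing by the immediate baseline largely cancels indicator bleaching. If background supplied a third of baseline fluorescence, I would still need to bleach about two thirds of the indicator to explain this drop. Superfused epithelium also generally stays responsive for hours, so I doubt that damage accounts for a 40% loss.

Next I wonder whether the baseline recovers between trials. A response from 1 to 2 reads as 100%, whereas the same peak from a baseline of 1.25 reads as 60%. GCaMP6s itself decays within a few seconds, but washout and cellular calcium can take roughly 10 to 20 seconds. Carryover could therefore exaggerate the drop at 15-second intervals, and perhaps at 30, but could hardly cause a decline through the longer ones. I would check absolute peaks and baselines in those last blocks.

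I read the gradual decline as sensory adaptation: the neurons respond less to bile acids as exposure is repeated and recovery time shrinks. The 40% figure may overstate it somewhat, and this fixed order cannot separate the effect of interval from that of accumulated exposure. Reversing the order in some preparations, and ending with a rested 180-second block, would separate those and confirm recovery.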